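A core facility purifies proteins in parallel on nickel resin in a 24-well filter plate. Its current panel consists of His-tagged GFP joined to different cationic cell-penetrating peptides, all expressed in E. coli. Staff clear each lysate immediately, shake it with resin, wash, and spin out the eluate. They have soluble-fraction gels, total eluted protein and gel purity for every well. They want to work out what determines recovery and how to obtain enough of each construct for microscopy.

Let S be the soluble target loaded, f the fraction retained through washing, and e the fraction then released. Target yield is Y = S × f × e. With C representing eluted contaminants, purity is P = Y/(Y + C).

Treating solubility as sufficient assumes that f is near one. For cationic fusions it can be far smaller, perhaps because tags are inaccessible. A low f depresses both yield and purity, whether the resin sits in a plate or a column, and faster handling need not raise it.

The intervention therefore belongs before binding. Bring each whole lysate to 0.2% sarkosyl and agitate gently for 15–18 hours at room temperature. Clarify, bind and wash, then release with 500 mM imidazole containing 0.2% sarkosyl. Dialyze thoroughly before adding anything to cells.

The mechanism is unproven and this format needs checking, so pair treated and untreated wells. Estimate Y as total eluted protein × P, and blot the unbound fractions to see whether f rose. GFP generally stays folded, but verify brightness per mole before comparing images.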